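An output that reaches its limit early can hide a large loss of input. In sea urchin embryos, a brief spell of β-catenin synthesis after fertilization activates the skeleton-forming genes. Blocking all later synthesis leaves their expression close to normal, although they depend on the protein.

Similarly, in prostate cancer cells given an androgen receptor blocker, receptor knockdown delays the clustering of RNA and protein into stress granules. The delay shows under mild stress and vanishes under severe stress, which probably drives assembly without assistance.

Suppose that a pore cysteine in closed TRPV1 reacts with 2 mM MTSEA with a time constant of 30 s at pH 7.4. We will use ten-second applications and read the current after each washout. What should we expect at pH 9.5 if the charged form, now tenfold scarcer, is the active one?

This reaction is also strongly driven, so it may have input to spare. Raising the pH, like the late block, leaves a useful remainder, and the high dose, like severe stress, can mask the loss. Predicting 300 s could lead us to reject the charged form mistakenly.

At one TRPV1 site, millimolar reagent gives nearly the maximal rate, probably because the cysteine is exposed only slowly. Tenfold depletion roughly doubles the time constant, and additional thiolate need not shorten it. Provisionally expect 60 s, and allow four to five minutes of cumulative exposure, or longer if inhibition is still growing. Since sites may differ, run 2 and 0.1 mM at each pH and fit the time constant against each form's inverse concentration, with an unconstrained intercept, before naming the active species.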